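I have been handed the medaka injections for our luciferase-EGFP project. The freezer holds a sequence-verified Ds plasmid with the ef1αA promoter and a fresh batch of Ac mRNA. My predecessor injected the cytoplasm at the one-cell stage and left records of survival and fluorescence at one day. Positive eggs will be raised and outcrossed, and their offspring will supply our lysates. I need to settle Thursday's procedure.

I should first work out where the DNA has to end up. With this promoter and Ac mRNA, I would choose the yolk if I were going to homogenize the injected eggs whole the next day. Protein made outside the embryo would then count toward my yield, and aiming at the cell could cost me around two thirds of the available activity.

These eggs are going to become parents, though. The lysates come from the next generation, so the construct must reach cells that give rise to the germline. Medaka yolk passes material to the embryo poorly, and a brilliantly fluorescent yolk would tell me nothing about inheritance. My predecessor's procedure fits the job.

On Thursday I will turn each one-cell egg so that the cell faces the needle and deliver the plasmid and Ac mRNA into the cytoplasm. I will keep healthy embryos with fluorescence in their own tissues and raise them. After outcrossing, I will identify founders by screening for fluorescent offspring, as usual.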